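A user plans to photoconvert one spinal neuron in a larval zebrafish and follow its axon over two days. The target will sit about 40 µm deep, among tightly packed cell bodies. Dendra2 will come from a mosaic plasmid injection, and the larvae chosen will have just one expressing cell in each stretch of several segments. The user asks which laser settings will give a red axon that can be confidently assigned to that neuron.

Use standard 405 nm conversion. Focus on the soma, draw a small region within it, and scan in short bouts until the red signal is bright enough to trace without saturating the detector. Allow the converted protein to spread along the axon, then collect your stack.

Misassigned axons become a concern when other Dendra2-expressing cells lie above or below the target. Violet light can convert those cells too, and their processes then appear to belong to the chosen neuron. In densely labeled cord, that is the reason to compare 405 nm with primed conversion, which uses simultaneous blue and red light to mark a thinner zone.

In these larvae, the target is the only expressing cell for several segments. Its neighbors are tightly packed, but they contain no Dendra2 and cannot be converted, however much of the beam passes through them. Narrowing the zone would therefore add nothing to the identification. There is no need to change objectives or compare the two methods, so convert at 405 nm and begin the time course.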